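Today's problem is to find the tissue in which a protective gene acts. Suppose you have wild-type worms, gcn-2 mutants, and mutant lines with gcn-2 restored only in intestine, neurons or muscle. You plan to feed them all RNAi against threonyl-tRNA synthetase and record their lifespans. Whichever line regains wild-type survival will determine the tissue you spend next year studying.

Each of those lifespans comes from a contest between the damage you impose and the animal's capacity to cope. Remove some of an essential enzyme, and coping buys time. Remove nearly all of it, and coping probably buys very little. So at the standard 1 mM IPTG, all five strains may die together, and you would have no defect to rescue.

Before you map anything, then, find a partial knockdown. Induce cultures at 0.25 mM, with 0.1 and 1 mM alongside, for the same time and at the same density. Start with plates at those concentrations too, because a 1 mM plate could undo your gentle induction. Add late L4 animals, and look for wild type losing about a sixth of its lifespan. We have too little evidence to name a universal dose.

Next, verify by log-rank test that the mutant does worse there, and by qRT-PCR that silencing is comparable. Now bring in your tissue lines. For each, divide mean lifespan on RNAi by that on equally induced empty vector, and subtract from one. Rescue moves that loss toward the wild-type value.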